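Dear student,

Seeing fewer cells beneath a porous membrane, you might declare that a drug blocks migration. But in long assays, cells can cross, let go and fall into a well that nobody examines. A drug that loosens attachment then looks inhibitory. Whenever recovery depends on a property that differs between groups, the comparison is skewed.

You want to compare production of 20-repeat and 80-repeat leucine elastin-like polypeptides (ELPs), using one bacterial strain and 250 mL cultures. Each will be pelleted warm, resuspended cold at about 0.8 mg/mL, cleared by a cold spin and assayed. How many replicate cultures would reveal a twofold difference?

Your assay also sees only what one step retains, and your groups may be retained unequally. The cold pellet is your unexamined well. If more short ELP ends there, every replicate will understate its production.

Short, hydrophobic ELPs can remain aggregated on cooling while longer ones dissolve, particularly above roughly 0.4 mg/mL. Experience varies between labs, so compare pellet and supernatant on a gel for each construct. For both, minimize time above the transition temperature, resuspend below 0.4 mg/mL if you can, and bath sonicate on ice for an initial 30 minutes before spinning cold. Once the pellets hold negligible product, use the scatter among a few pilot cultures to set your replicate number.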